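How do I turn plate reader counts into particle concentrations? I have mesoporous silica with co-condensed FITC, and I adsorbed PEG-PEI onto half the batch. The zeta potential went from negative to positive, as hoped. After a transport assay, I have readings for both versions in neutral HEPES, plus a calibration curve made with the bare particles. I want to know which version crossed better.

That curve will probably undercount your coated particles badly. Although positive charge suggests brighter fluorescein, PEG-PEI can dim these particles roughly 5- to 20-fold. Evidence for that range is limited, so measure yours at equal silica concentration and gain: R = (coated − blank)/(bare − blank).

Make separate standards from each dosing suspension in your assay medium. Bring standards and samples to 1 M NaOH and rock overnight, dissolving the silica and freeing the dye. Read at 490 nm excitation and 520 nm emission, then calculate concentration as (signal − blank)/slope, using the matching curve.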